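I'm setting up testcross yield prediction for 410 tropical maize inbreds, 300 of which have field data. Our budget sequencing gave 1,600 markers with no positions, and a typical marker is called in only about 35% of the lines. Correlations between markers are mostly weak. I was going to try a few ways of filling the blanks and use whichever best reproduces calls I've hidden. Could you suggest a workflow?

About 65% missingness combined with weak linkage disequilibrium is what stands out. Your hidden-call test may give a median R² near zero for every method. Yet such sparse data are where multivariate imputation tends to gain most over means, perhaps because prediction adds up many faint clues about kinship. The best method for recovering calls need not predict yield best.

Retain markers missing up to roughly 70%, and process all 410 inbreds without phenotypes. Initialize with means. Moving from the fullest marker to the emptiest, fit a random forest of 100 regression trees to its known calls from the other markers, and replace its blanks with fractional values. After each round, calculate sum((new − old)²)/sum(new²). At its first increase, use the previous round; otherwise stop at ten. If this is too slow, try expectation maximization.

Then let yield decide. Cross-validate GBLUP for each completed table, including a mean-filled one, reusing the same repeated splits. Take the best predictive correlation, confirming it within heterotic groups. The gain may be small or absent, and this test will tell you.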